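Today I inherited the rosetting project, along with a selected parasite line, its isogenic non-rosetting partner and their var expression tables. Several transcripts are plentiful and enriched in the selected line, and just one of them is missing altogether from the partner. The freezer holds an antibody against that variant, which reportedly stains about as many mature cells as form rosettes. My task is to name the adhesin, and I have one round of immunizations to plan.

The usual route is to follow the exclusive transcript and treat matching staining as proof, but that assumes each cell carries a single PfEMP1. If mine carry two, selection will have brought along a passenger that could look just as convincing. I could spend my only immunization round on it while discarding the adhesin for being faintly transcribed in the partner line.

So every plentiful, enriched variant goes into the first batch. I will make each NTS-DBLα, with its CIDR separately for comparison, and look for erythrocyte binding by flow cytometry, beginning with 100 µg/ml for an hour on ice. IgG against each NTS-DBLα goes onto rosettes at 0.1–100 µg/ml for an hour at 37°C. Both assays need irrelevant-variant controls.

I want staining, binding and disruption to identify the same protein. Failure to disrupt could just mean a poor antibody, whereas failure to bind as well would suggest a passenger. Single-variant display is still normal and the exceptions are poorly established, so I will check apparent overlap by cross-adsorption and two-color staining.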